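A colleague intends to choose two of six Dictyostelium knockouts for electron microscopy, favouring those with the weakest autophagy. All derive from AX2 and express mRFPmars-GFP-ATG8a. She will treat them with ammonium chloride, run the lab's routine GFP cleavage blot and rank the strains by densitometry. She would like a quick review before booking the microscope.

The ranking depends on measuring the right fragment, which here is RFP and GFP still joined together. The routine assay scores free GFP, but this reporter gives none that is detectable in NH4Cl-treated AX2 cells. Healthy and defective strains would tie at zero. The joined product does separate strains, since cells without ATG12 or ATG16 make less of it than wild type.

I would revise the plan as follows.

1. Add wild type and an ATG12 or ATG16 knockout, both with reporter expression similar to that of the candidates.
2. Give every culture 100 mM NH4Cl twice, for two hours each time, and lyse straight into hot SDS buffer. This dosing works, though it has not been shown to be the best.
3. Retain the membrane from 20 to 100 kDa. Allowing for linkers, the intact reporter should be near 70 kDa and RFP-GFP near 54 kDa. Free GFP would be near 26 kDa.
4. Probe for GFP, RFP and ATG8a. The intact reporter should bind all three antibodies, and the joined fragment only the first two.
5. Compare each candidate's joined band with both controls. On the anti-GFP blot, she can calculate RFP-GFP / (RFP-GFP + intact reporter).

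Is this certain to pick the strains with the weakest autophagy? No. The ratio is a suggestion that has not been validated. The band probably appears when autolysosomes remove ATG8a and leave the resistant fluorophore pair, but clipping outside lysosomes or during lysis is possible and, if dominant, would make it a poor guide. Differences in other proteolysis could also matter, and the ATG12 and ATG16 mutants do have lower proteasomal activity. Live imaging of the share of autolysosomes would provide a second line of evidence.

For a shortlist, the blot is a reasonable basis. She should book the microscope for the two strains whose joined product falls furthest and most consistently below wild type.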